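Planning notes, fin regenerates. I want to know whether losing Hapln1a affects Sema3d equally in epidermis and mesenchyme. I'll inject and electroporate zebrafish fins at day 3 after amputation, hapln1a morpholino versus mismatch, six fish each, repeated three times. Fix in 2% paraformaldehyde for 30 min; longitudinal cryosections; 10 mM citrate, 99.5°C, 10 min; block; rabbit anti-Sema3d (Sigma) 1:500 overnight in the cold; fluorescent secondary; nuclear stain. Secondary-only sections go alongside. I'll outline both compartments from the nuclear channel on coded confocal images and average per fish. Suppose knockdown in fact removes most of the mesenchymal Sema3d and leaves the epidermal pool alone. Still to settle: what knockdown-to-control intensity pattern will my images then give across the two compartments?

If I imagine getting the wrong pattern despite clean secondary-only sections, the first place I look is the primary antibody, because that control says nothing about what it binds. A commercial antibody was probably raised against mammalian Sema3d. Still, the protein is well conserved among vertebrates, and a polyclonal offers several chances to recognise it, so the species difference alone doesn't make me expect failure. Off-target staining would have to dominate the mesenchyme to hide a large loss. Moderate background would only shrink it: as a rough illustration, an 80% loss with 30% nonspecific signal gives a ratio of 0.44. Comparing the immunogen with the zebrafish sequence and staining a sema3d knockdown would check this, particularly in epidermis, where nonspecific staining would also look unchanged.

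My other suspect is near-boiling citrate after light fixation. Sema3d is secreted, so could I wash out the matrix-bound pool and see only what remains inside cells? That would have to remove nearly all the Hapln1a-dependent protein from controls to erase the difference. A regenerate is thin and quickly penetrated by fixative, and ten minutes of heating tends to denature proteins in place while exposing epitopes. I expect some loss, but wholesale extraction seems unlikely. Both groups also receive the same treatment, and comparing each compartment with its own control largely cancels differences in retention between tissues.

I therefore expect the images to follow the biology, with a knockdown-to-control ratio well below one in mesenchyme, roughly 0.3 to 0.5 depending on depletion and background, and close to one in epidermis. The measured mesenchymal drop will probably understate the true loss somewhat, but it should show that the two compartments are affected unequally.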